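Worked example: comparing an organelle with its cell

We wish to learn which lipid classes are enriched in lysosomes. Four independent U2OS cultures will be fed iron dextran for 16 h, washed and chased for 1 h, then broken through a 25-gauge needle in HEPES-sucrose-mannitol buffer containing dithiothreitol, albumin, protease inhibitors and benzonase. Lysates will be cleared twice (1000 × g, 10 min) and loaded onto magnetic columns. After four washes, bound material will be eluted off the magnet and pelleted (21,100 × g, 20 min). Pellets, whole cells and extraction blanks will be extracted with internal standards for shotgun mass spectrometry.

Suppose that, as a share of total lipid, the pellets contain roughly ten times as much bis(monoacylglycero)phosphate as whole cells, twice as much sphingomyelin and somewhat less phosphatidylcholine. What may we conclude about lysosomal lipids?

A long iron dextran feed followed by a chase places most of the iron in late endosomes and lysosomes. Bis(monoacylglycero)phosphate, or BMP, is characteristic of their internal membranes, so its tenfold enrichment is good evidence that the intended compartments were recovered.

The main concern is that mitochondria and other membranes might accompany them. The final spin would pellet mitochondria, but these must first persist through four column washes without containing iron dextran. Some carryover is likely, yet it cannot readily produce this pattern. Mitochondria and endoplasmic reticulum are poor in BMP and sphingomyelin and rich in phosphatidylcholine, so their presence would tend to shrink all three differences.

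Plasma membrane deserves separate consideration because it is rich in sphingomyelin. If its sphingomyelin share were roughly three times the cellular average, it would have to supply about half the pellet's lipid to create a doubling on its own. That is implausible for a washed magnetic fraction so strongly enriched in BMP. Cardiolipin in the lipid data and a plasma membrane marker blot would put useful limits on both kinds of carryover.

The supported conclusion is that the lysosomal compartment of these U2OS cells, including late endosomes, is strongly enriched in BMP, moderately enriched in sphingomyelin and relatively poorer in phosphatidylcholine than the whole cell. The values describe shares of measured lipid across the entire organelle, including internal vesicles and material awaiting digestion.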